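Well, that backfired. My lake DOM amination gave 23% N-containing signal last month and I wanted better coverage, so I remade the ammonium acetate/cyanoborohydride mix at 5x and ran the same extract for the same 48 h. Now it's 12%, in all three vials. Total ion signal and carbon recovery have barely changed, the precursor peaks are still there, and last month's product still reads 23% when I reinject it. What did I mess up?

Most likely you just overshot the dose. Labeling of DOM can peak at an intermediate reagent level and then fall, so an overdose looks like an underdose. Three matching vials point to something systematic, and the reinjection clears the instrument. Surviving precursors suggest lower conversion, although unreactive isomers also keep those peaks alive.

Go back to the original recipe and compare it with 10 moles of ammonium acetate and 2 of cyanoborohydride per mole of sample oxygen (mmol O = sample mg × oxygen mass fraction / 16). That is a starting point, and your optimum may differ.

Why excess hurts isn't known, but you can check these:

1. The reaction was less acidic. Extra acetate can swamp the acidity of your extract, slowing the reduction. Compare both recipes, with extract, by diluting a drop of each equally in water. Adjust to about pH 6 with acetic acid.

2. The cleanup lost more amines. If you use SPE, the extra salt can alter retention of polar products without much effect on bulk carbon. Measure the loading pH and dilute to last month's salt concentration.

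3. Extra cyanoborohydride reduced more carbonyls to alcohols. Look for growth at 2.0157 Da above the precursors, relative to the amines at 1.0316 Da above. If you see it, add the original amount of reductant an hour after the ammonium acetate. This ranks lower because it should also deplete the precursors.

If the original recipe now fails too, suspect damp or degraded reagent. Replace the cyanoborohydride and use dry ammonium acetate.

In one run, set up duplicates at 0.2x, 1x, 2x and 5x, with reagent-free controls, and keep the dose where N-containing signal and extracted nitrogen peak. To probe the cause, add 5x with matched pH, and 5x ammonium acetate alone with the original reductant level and pH. Split the finished 1x reaction and add the extra salts to half just before cleanup. A drop in that half implicates the workup, while a rescue with matched pH implicates acidity. Do all acid additions in the hood, since 5x means five times the potential HCN.

For higher conversion, try 96 to 168 hours at the best dose. Expect only modestly more labeled formulas and lower carbon recovery.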